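Reading a breast tumour by the rules for blood can overstate its conventional helper T cells. Cells carrying both CD25 and CD127 are mostly conventional in the circulation, but in these tumours they can resemble regulatory T cells, possibly because they are converting. The blood rule may put them in the wrong column.

Plumbing surveys can be inflated too. The Legiolert test scores brown or cloudy wells as Legionella pneumophila, although other bacteria at an outlet can produce that appearance. Both tallies include everything that passes a test, while bearing the name of just one thing that does.

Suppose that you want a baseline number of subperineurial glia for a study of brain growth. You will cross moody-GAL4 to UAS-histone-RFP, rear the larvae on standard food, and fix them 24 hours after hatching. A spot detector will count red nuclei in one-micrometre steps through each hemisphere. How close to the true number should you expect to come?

Here again, one signal is the only evidence of identity, so any other population sharing it joins the total. Red fluorescence corresponds to the brown well, and neuropil glia to the other bacteria. At this age the driver labels almost half of the roughly 34 neuropil glia in a hemisphere. Expect around 15 unwanted nuclei, offset somewhat because it labels most, rather than all, subperineurial glia. These proportions rest on limited evidence, so measure your own instead of subtracting 15.

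1. Co-stain for Repo, and check that each hemisphere has about 95–100 glia.
2. With RFP hidden, classify them by morphology and position: subperineurial at the surface, cortex among the cell bodies, and neuropil at the neuropil border.
3. Reveal RFP, and calculate the labelled fraction of each subtype and the subperineurial fraction of all red nuclei.
4. Use the anatomically identified subperineurial count as your baseline.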